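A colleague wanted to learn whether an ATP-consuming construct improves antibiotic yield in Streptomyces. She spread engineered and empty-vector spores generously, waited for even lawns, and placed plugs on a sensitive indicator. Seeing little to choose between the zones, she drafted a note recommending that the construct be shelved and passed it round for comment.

A densely sown Streptomyces plate can turn on antibiotic production unaided, most likely because the mycelium runs out of nutrients. Her control may thus have reached the very state the construct was built to create, which makes shelving it premature.

The essential change is to sow around 10³ viable spores of each strain, using 100 µL of a suspension at 10⁴ per mL. She should use 20 mL of R2YE per dish, omit the phosphate supplement, and sample equally covered areas after 72 hours at 28 °C. Dry weights from cultures on cellophane will show whether a bigger zone partly reflects more growth.

This inoculum is no proven optimum, and not every laboratory sees the same behaviour. Additional plates at 10⁴ and 10⁵ will let her check it. If even the sparse control inhibits strongly, she should sow fewer spores or sample sooner.

Finally, zone width responds only logarithmically to concentration, and individual compounds can differ tenfold behind similar zones. A negative verdict needs mycelium and agar extracts compared on one LC-MS instrument.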